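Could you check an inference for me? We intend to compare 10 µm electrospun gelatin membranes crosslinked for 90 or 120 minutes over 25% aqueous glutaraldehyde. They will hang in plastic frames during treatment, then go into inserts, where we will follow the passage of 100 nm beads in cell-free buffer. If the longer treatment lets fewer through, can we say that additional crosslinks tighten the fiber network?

The usual concern with glutaraldehyde is toxicity, but you have no cells to poison. I am more interested in the fact that one setting controls two exposures. Lengthening a treatment also lengthens contact with whatever accompanies the reagent, and either may cause the result. Your second group gets another half hour of humid air, in which bare gelatin can swell and weld together, frame or no frame. Fewer beads could mean more fusion, and you would be crediting chemistry with water damage.

Prepare both groups on a backing of polyvinylpyrrolidone (PVP) fibers about 175 µm thick, with the gelatin spun directly onto it. Crosslink the stacks in the hood, keeping chamber volume and mat area constant. The PVP becomes a film, yet the gelatin remains fibrous across your range of times, probably because the backing absorbs moisture. Clamp before wetting, then dissolve the PVP.

How much the backing contributes is uncertain, so include bare mats. Measure about 100 fibers per group before and after treatment, and consider crosslinking as the explanation only once those images exclude fusion.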